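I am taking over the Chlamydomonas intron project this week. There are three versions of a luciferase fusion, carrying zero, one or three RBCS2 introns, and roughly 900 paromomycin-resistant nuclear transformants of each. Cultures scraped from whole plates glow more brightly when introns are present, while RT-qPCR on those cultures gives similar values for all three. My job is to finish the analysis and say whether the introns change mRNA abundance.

It is tempting to call this translational, but I do not know how many colonies express. Often it is a minority. Their transcripts could then be diluted into the qPCR background while luciferase remains detectable, and scraping more plates would leave that proportion unchanged.

So I will go back to single colonies, starting with 160 random picks per version. I will subtract parental luminescence, normalize to chlorophyll and count the positives. If they are rare, the five strongest per version get expanded, retested and extracted individually, which also shows me their spread. From DNase-treated RNA I will calculate 2^(−ΔΔCq), normalizing first to a reference gene and then to the intronless version.

That number will describe only the best expressers. The percentage expressing and the scraped cultures' activity need their own columns.

Dilution is only a likely explanation, with sparse evidence and mixed experience elsewhere. I will check the old and new samples against parental and no-reverse-transcriptase controls, and see whether transcript levels rise with brightness.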